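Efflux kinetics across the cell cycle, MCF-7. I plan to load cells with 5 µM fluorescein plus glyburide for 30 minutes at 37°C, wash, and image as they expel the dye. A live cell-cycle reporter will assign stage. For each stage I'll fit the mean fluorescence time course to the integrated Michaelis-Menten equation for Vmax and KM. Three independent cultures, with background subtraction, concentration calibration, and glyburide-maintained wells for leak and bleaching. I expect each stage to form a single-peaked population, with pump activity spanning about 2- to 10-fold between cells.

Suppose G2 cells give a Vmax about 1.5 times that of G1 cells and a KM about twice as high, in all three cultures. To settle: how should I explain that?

I'm tempted to say G2 cells have more pumps with lower affinity, but first I need to ask whether the mean trace behaves like a cell. Fast cells empty early, leaving slow cells to dominate the tail. The mean therefore slows down even if every cell still holding dye is pumping near saturation, and the fit reads that bend as a higher KM. A single-peaked population doesn't prevent this.

How large could it be? A twofold range would distort things modestly. With a tenfold range, I roughly estimate that the apparent KM could become a sizeable fraction of the starting concentration even if the true KM were far lower. Fitted Vmax would rise with it to preserve the initial slope. A wider spread in G2 could thus produce both differences, and would do so in every culture. The calibration and glyburide wells wouldn't reveal it.

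I also notice that Vmax/KM in G2 is 0.75 times that in G1, so G2 isn't faster at low dye levels. Its larger cells could account for that much through their lower surface-to-volume ratio, though size alone wouldn't double KM.

So I wouldn't explain this as a change in pump number or affinity yet, because averaging could account for it, especially the KM shift. I'd fit each cell's trace from the existing images, with its own starting concentration, check that loading is high enough to separate Vmax from KM, and compare the distributions by stage, allowing for volume. Then I'd simulate cells with a shared KM and the observed spread of rates and fit their means. Only differences that survive in the single-cell fits need a biological explanation.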